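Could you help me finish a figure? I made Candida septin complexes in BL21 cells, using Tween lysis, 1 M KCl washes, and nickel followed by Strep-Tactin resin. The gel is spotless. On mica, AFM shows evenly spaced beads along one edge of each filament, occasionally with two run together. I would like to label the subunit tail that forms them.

Most people would truncate each tail and see which deletion removes the beads. However, a tail takes its cargo with it. Septins can apparently keep E. coli lipid through a purification like yours, and that lipid would adopt the filament's repeat. This idea lacks chemical confirmation, but merging beads make it worth testing.

First, make chloroform–methanol extracts of every construct and a buffer blank. Check by mass spectrometry for Tween, phosphatidylethanolamine, phosphatidylglycerol and cardiolipin. Your protein gel cannot answer this question.

Next, assay phosphorus in the washed organic layer to avoid counting nucleotide. Include standards and a recovery spike, and calculate phospholipids per complex.

If you find lipid, try a CHAPS wash on the resin before cleaving any tag. Dialyze, repeat the assay and confirm that the complex survived. Beads that disappear and then return when you supply lipid are very probably lipid. Negative sensitive assays and constant, tip-corrected volumes near 1.2 nm³ per kDa of tail favor protein. Leave the subunit label off until you know.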